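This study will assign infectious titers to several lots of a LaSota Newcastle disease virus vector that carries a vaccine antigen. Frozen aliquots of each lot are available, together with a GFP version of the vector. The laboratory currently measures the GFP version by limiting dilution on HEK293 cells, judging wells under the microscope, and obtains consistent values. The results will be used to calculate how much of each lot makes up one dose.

**Cell selection.** We will score the vaccine on adherent Vero cells in serum-free VP-SFM, where infection typically produces aggregates and tears in the monolayer. Success with the GFP vector does not qualify HEK293, on which an antigen-bearing construct may merely round a few isolated cells. With eight wells per tenfold step, every overlooked positive removes 0.125 log10, or about a quarter of the titer. DF-1 is no fallback, since it may stay visibly unchanged.

**Qualification.** Support for this choice is narrow and does not separate cell effects from medium effects. One vaccine lot will therefore be run on triplicate plates across candidate cells and media. The final choice will require clear and early damage, the highest titer and intact mocks. A coefficient of variation around 35% is anticipated.

**Assay.** Wells will receive 15,000 cells in 100 µL of glutamine-supplemented VP-SFM. The following day, this will be replaced by 100 µL of diluted sample with 1 µg/mL TPCK-trypsin. Mocks will receive identical trypsin. Plates will be held at 37°C and examined on days 4 and 7 for aggregated round cells or disruption not present in mocks. The vaccine itself will be the positive control, because its aggregates may be smaller than the reporter's.

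**Calculation.** We will use log10(TCID50/mL) = x + d(S − 0.5) − log10(V). The term x is the log10 reciprocal of the final wholly positive dilution, d is the log10 dilution factor, S is the sum of positive fractions at that and all higher dilutions, and V is the inoculum in mL.

**Verification.** Scored wells will receive 100 µL of Alamar blue, diluted 1:10 in PBS, for four hours. Wells whose A570 minus A600 falls under a cutoff set beneath every mock will count as dye-positive for infection. This readout is a cross-check and is not assumed equivalent. Antigen expression will require a separate, specific assay.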